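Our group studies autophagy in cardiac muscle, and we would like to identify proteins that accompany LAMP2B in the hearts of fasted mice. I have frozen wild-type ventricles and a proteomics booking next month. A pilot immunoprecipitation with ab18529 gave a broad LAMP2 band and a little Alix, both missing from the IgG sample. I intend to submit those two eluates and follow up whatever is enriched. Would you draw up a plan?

Blot your pilot eluate specifically for LAMP2A, and add an anti-LAMP2A pulldown to the submission. The ab18529 antibody can recover considerable LAMP2A, whose partners include Alix and CD63. Such passengers would be enriched over IgG, and luminal LAMP2 peptides would not reveal which isoform carried them. Support for this is qualitative and comes from a single human cell line, so check your lot in mouse heart.

1. Confirm that your antibodies recognize the mouse proteins. Extract in 0.5% NP-40 and wash in 0.15%, checking that these conditions suit ventricle. Give equal portions to ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG.
2. Test each eluate for LAMP2A, LAMP2B, Alix, CD63 and any other candidate. Regard the ab18529 sample as mixed if it contains LAMP2A.
3. Calculate candidate signal divided by LAMP2A signal for both isoform pulldowns, from unsaturated bands on shared blots. Comparable values point toward LAMP2A as the carrier, although displacement of partners by tail antibodies can distort them.
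4. Resolve mixed capture by repeating in tissue or cardiac cells lacking only LAMP2A, made by targeting exon 9A. LAMP2B and the candidate must still be in the input. You could instead express tagged LAMP2B at roughly native levels, keeping its tail unobstructed.
5. Assign a protein to LAMP2B when it is retained without LAMP2A and lost without LAMP2B. Disappearance in the LAMP2A knockout indicates dependence on LAMP2A.

The last three steps are reasoned precautions that have not been formally validated. LAMP2B-null material would also help explain any mixing, since LAMP2A recovered there cannot have arrived by associating with LAMP2B.

With only wild-type hearts next month, shortlist proteins that favor ab18529 and leave those common to both pulldowns unassigned. If capture is mixed, write that they "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A," and hold off claiming a LAMP2B complex.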